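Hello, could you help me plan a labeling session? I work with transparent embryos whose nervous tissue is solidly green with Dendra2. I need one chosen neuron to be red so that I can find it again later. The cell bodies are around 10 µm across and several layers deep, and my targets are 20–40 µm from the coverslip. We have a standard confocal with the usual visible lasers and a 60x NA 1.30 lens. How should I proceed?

The usual first attempt is 405 nm, but that converts cells all along the light cone. I would use primed conversion, where blue light prepares Dendra2 and red light converts it. Your microscope needs no modification.

Keep that lens and pick shallow targets. Measure 2–4 µW of 473 nm and 500 times more 635 nm at the sample. Apply them together inside the soma, scanning a 4–5 µm circle at 2 µs per pixel for up to a minute. Expect roughly 4–8 µm axial confinement, a gel-based estimate you should verify with a z-stack.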